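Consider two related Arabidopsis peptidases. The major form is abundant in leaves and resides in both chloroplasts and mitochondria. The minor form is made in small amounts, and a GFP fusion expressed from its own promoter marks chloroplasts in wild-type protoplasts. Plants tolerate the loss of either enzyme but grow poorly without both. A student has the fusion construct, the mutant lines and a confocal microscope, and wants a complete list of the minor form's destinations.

A complete list requires more than one genetic background. An abundant, redundant paralog can keep one pool of a scarce protein below detection, even at high laser power. The student should therefore transfect the native-promoter fusion into the major form's knockout and wild type together, then compare mitochondrial marker overlap at equal settings. A strong-promoter fusion in wild type provides a second test. Mitochondrial labeling in both tests supports targeting, while overexpression alone is less convincing. Because the effect's generality is untested, new locations should be checked against wild-type organelle proteomics.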